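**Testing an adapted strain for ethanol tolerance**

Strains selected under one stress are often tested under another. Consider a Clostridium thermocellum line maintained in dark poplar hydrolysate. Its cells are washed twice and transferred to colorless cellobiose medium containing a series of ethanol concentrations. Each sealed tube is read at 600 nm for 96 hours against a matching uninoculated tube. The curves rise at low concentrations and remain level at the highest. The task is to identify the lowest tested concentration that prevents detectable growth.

A level curve can conceal growth when cells remove color from their medium as they add turbidity. This organism can lighten poplar hydrolysate, so level curves in that liquor call for a blank of the culture's own supernatant or a separate biomass assay.

Here the hydrolysate was washed away, and the test medium has no color to lose. The standard procedure applies. Subtract the matching uninoculated reading, calculate the change from time zero, and report the lowest ethanol concentration at which no increase exceeds replicate scatter within 96 hours.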